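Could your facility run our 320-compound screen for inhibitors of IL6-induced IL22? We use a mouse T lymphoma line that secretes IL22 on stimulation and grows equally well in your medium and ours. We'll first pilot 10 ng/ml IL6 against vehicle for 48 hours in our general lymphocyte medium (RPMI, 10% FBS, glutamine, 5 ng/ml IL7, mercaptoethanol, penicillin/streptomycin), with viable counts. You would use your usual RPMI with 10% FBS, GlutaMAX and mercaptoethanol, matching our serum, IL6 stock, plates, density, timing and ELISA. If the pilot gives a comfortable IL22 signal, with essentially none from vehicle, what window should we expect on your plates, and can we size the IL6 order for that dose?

The IL22 in your pilot will come from cells receiving both IL6 and 5 ng/ml IL7, whereas cells on our plates would receive IL6 without IL7. IL6 signals largely through STAT3, and IL7 can activate STAT5 and PI3K in T cells that carry its receptor. That second input could change how much IL22 is made in response to the first. A silent vehicle well would show that IL7 is insufficient on its own, but would not show that IL6 works without it. Equal growth does not settle this either, since a lymphoma can divide independently of a cytokine that still shapes its secretion.

After secretion, IL22 can be degraded, stick to plastic or remain in the supernatant for the ELISA. Matching serum, plates, density, timing and assay should make those losses and the detection comparable. Equal growth and your viable counts make cell number an unlikely source of surprise. GlutaMAX supplies the same nutrient as glutamine, and omitting antibiotics is unlikely to matter much. IL7 is the one difference with a direct route to changing production substantially.

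It may prove irrelevant, but it could also enhance, permit or restrain the response. Our window could therefore match yours or be too small to screen, and the pilot as drafted cannot tell us which. Sizing the order from it risks buying for a dose that does not work in the screening medium.

Add IL6 and vehicle wells in our medium to the same pilot, with and without 5 ng/ml IL7, using cells already passaged without IL7 for the IL7-free wells so that carryover cannot hide a dependence. Include enough replicates to judge the separation. If our unsupplemented medium gives a good window, with a Z′ of about 0.5 or better, use that as the estimate and order for 10 ng/ml. If the window needs IL7, we will add it throughout the screen and you should order both cytokines, recognizing that some hits may block the IL7 contribution. Hold the bulk order until those wells are read.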